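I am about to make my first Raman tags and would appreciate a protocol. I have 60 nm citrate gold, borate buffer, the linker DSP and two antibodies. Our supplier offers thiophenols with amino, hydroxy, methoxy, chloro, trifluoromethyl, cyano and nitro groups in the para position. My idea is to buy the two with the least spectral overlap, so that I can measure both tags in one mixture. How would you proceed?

Narrow the catalogue by Hammett σp first, and compare spectra afterwards. This constant is negative for para groups that donate electrons and positive for those that withdraw them.

In dilute borate at about 4 µM reporter, amino (−0.66) and hydroxy (−0.37) rapidly precipitate all of your kind of gold, polar though they are. With methoxy (−0.27), expect to lose around four fifths of the plasmon absorbance after centrifugation. Too little charge repulsion is the probable cause. A choice based on overlap alone could thus leave you with no tags.

1. Shortlist nitro (0.78), cyano (0.66) and trifluoromethyl (0.54). Chloro also works, since freshly coated particles stay dispersed above about −0.2. There is no extra absorbance to gain by pushing σp further above zero.
2. Choose by spectrum within that group. Nitro at 1336 cm⁻¹ and cyano at 2225 cm⁻¹ can be distinguished as mixed antibody tags, though you should confirm the separation in your own assay.
3. Prepare 1 mL of gold per tag, at 2.6 × 10¹⁰ particles/mL in 2 mM borate, pH 8.5.
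4. Add 2 µL of 2 mM reporter in acetonitrile, vortex, and rotate for 5 min.
5. Spin for 10 min at 5,500 rpm, adapting the speed to your rotor. Take the pellet up in 1 mL of 2 mM borate and use it straight away.
6. Carry an acetonitrile-only aliquot through the same handling. This and the nitro tube are your controls, and conditions must keep both dispersed. The cyano tube should be red and match their absorbance at 539 nm.
7. Compare again after adding DSP and antibody. Nitro stays dispersed with DSP present, while amino and methoxy still aggregate. If cyano fails at this stage, try the other suitable reporters individually.

Buy nitro and cyano, with trifluoromethyl as your reserve.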